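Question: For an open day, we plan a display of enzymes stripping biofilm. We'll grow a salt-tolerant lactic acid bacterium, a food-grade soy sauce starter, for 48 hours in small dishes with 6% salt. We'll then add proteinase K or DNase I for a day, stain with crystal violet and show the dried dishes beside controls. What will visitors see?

Best answer: Infection is the usual concern with public displays, but you're using a food-grade starter.

I'd think more about using colour to stand for quantity after an enzyme has worked on the material. Something roughened but still present can soak up more dye than it did intact. If that happens in your protease dish, visitors will conclude that the enzyme made the bacteria grow.

With this type of biofilm, protease can leave a darker, broader patch than the control, as periodate can, perhaps because the cells loosen without lifting away. DNase is the better bet for a pale dish. It can reduce staining in salty spent medium, and DNA may be what binds the film even after two days.

Strains differ, so rehearse with both enzymes, their complete buffers and cell-free dishes. If DNase gives the paler patch, build the display around it, and label any darker protease dish "more dye bound" instead of "more bacteria".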